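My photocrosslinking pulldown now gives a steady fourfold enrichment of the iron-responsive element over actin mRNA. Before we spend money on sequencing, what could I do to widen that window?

I would start by titrating the probe down, because specific binding saturates while nonspecific labelling keeps rising with concentration. Try your current concentration and three successive threefold dilutions, and track percent input for the element and actin separately.

Alongside that, run no-probe, no-UV and competitor samples, using a 20- to 50-fold excess of parent ligand if it stays soluble. Actin that needs both probe and UV points to nonspecific crosslinking, while actin recovered without them points to sticking during capture.

- If crosslinking is the problem, shorten the irradiation as well. For a diazirine, compare 2, 5 and 10 minutes at 365 nm on ice. With purified RNA, adding tRNA during binding can soak up nonspecific interactions.
- If your probe has desthiobiotin built in, the tag or its linker may bind RNA weakly and become crosslinked to it. The same may hold for biotin. Test a matched probe lacking the ligand, and if it captures much actin, use a small alkyne probe and click the tag on after irradiation, despite the handling losses.
- If sticking is the problem, halve the beads, block them with tRNA and RNase-free BSA, and wash harder. A covalent adduct on streptavidin tolerates brief washes with 1 M salt, 4 M urea or 0.1 to 0.5% SDS. Move the beads to a fresh tube before elution.
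- If actin is already low but target recovery is poor, remove free biotin reagent thoroughly before capture. For purified RNA, refold the hairpin by heating and snap cooling before adding magnesium. In cells or lysate, iron regulatory proteins may cover the site, so try iron-replete conditions.
- If you capture intact transcripts, fragment to about 100 to 200 nucleotides after crosslinking. Long RNAs offer many nonspecific sites, and any one hit pulls down the whole molecule. Use a short amplicon beside the element, since adducts can stop reverse transcriptase.

Check the best condition against two more negative transcripts, as actin alone can mislead. I would give this one or two rounds. A reproducible fourfold enrichment that drops with competitor can be worth sequencing in triplicate with inputs, competed samples and a ligand-free probe. First confirm that the ligand-free probe captures little, since a target can compete well and still be lost in the sequencing background. If it does not compete, test a version with a mutated element before spending the money.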